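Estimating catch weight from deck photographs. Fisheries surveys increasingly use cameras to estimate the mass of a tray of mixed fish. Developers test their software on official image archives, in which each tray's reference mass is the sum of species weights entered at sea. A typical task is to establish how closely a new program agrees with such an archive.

Check the archive before scoring. A few lost decimal points can raise mean absolute error and stretch agreement limits severalfold, making good software look erratic. Search for masses no tray could hold, compare each species' weight with its usual range, and confirm the totals. Examine flagged photographs, keeping real heavy catches. Repair entries only on independent evidence, recalculate their totals, and set aside irreparable records. Then publish scores against both the official and repaired references, documenting every change. The former allow comparison with earlier work, and the latter better describe the software.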